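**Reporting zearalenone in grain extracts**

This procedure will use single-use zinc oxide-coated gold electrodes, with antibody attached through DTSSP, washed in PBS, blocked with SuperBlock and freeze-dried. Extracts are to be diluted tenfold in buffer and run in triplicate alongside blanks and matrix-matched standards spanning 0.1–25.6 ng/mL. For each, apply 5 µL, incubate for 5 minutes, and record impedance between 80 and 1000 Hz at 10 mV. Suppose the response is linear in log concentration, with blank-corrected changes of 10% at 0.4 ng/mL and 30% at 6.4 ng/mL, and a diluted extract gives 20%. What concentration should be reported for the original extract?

A freeze-dried, coated electrode can drift in potential as it rewets, so some change during the five-minute incubation may be unrelated to toxin binding. To bias the result, that drift would have to differ systematically between extracts and standards. Here, blanks, matrix-matched standards and extracts use the same type of fresh electrode and the same timing, so shared drift is removed by blank correction and calibration, and variation between electrodes appears in the triplicates. The measurement also uses the alternating response at 80–1000 Hz, where each cycle lasts at most 12.5 milliseconds and a slow change in potential contributes very little. No additional drift correction is needed.

**Calculation.** Interpolate on the logarithmic concentration scale. The 20% response lies halfway between 10% and 30%, so the concentration is the geometric mean of the two standards:

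Diluted extract = √(0.4 × 6.4) = 1.6 ng/mL.

As a check, 0.4 to 6.4 ng/mL spans four doublings, each adding five percentage points, and two doublings from 0.4 give 1.6. This value lies well within the calibrated range of 0.1–25.6 ng/mL. Multiply by the dilution factor:

Original extract = 1.6 × 10 = 16 ng/mL.

**Reporting.** Convert each replicate to concentration before stating the spread, since one percentage point of response corresponds to about 15% in concentration. Report the original extract as containing **16 ng/mL zearalenone**.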